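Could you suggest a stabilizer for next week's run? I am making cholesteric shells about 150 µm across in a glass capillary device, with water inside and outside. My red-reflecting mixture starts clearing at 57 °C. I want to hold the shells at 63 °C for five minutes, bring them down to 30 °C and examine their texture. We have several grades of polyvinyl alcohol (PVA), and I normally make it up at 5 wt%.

Most people would take 87–89% hydrolyzed PVA for its surface activity, but your shells could then survive the hold and break seconds after reentering the cholesteric phase. Use 99+% hydrolyzed PVA (85–124 kg/mol), dissolved at 90–95 °C, at 5 wt% in both water phases. Expect anchoring to remain tangential right up to clearing, and intact shells with irregular fans afterward. This guidance rests on qualitative evidence from one mixture family, so cycle a few counted shells first, starting the camera before you cool.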